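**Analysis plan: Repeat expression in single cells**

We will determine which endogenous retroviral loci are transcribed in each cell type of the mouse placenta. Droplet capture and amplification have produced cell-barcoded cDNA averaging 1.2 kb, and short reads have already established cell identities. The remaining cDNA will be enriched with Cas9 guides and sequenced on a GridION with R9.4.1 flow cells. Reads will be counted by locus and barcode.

Amplified cDNA, barcoded or otherwise, is rich in 3′ hydroxyls that survive dephosphorylation. These apparently pick up adapters, leaving most pores occupied unproductively. We will therefore first terminate the ends with ddGTP and terminal transferase for two hours at 37 °C, then inactivate, purify, dephosphorylate and cut. Cas9 will be digested with protease, for a roughly fourfold yield gain, and the protease inactivated before tailing and ligation. Because support for this approach is narrow, we will confirm that adapter occupancy is minimal during the opening 30 minutes before interpreting low counts.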